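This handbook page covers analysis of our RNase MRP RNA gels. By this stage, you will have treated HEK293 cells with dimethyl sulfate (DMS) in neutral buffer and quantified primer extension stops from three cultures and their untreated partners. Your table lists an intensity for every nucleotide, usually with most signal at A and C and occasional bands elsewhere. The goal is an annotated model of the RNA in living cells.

1. Plot reproducible U and G stops above background before filtering. Reactive uridines may be pseudouridines, and automatic masking would hide them.
2. Restrict folding restraints to A and C, because the other bases report pairing unreliably here.
3. Compare reactive uridines with modification databases, then test them before proposing structural explanations. Evidence that DMS favors pseudouridine is sparse and varies between groups.
4. React about 30 micrograms of DMS-free total RNA with the carbodiimide CMCT (0.17 M, urea-bicine-EDTA near pH 9, 37 °C, 10 minutes). Denaturation exposes buried sites.
5. Precipitate and incubate in 50 mM sodium carbonate with 2 mM EDTA (pH 10.4, 37 °C, four hours). This clears G and U while pseudouridine keeps its adduct.
6. Run extensions alongside a control without CMCT to reveal natural stops, and leave strong ones unassigned. Widespread G and U bands suggest unfinished reversal.
7. Annotate double positives as probable accessible pseudouridines and CMCT-only sites as probably shielded ones. DMS-only sites may reflect local environment. For untested sites, list both modification and environment, because DMS cannot separate them.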